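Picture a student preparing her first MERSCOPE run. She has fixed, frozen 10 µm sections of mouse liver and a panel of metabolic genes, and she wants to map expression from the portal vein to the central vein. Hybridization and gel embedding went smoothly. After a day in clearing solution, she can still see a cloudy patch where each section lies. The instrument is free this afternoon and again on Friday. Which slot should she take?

These images come from fluorescent probes on RNA anchored in a gel, after protease and detergent have removed the surrounding protein and lipid. In plant sections, cell walls survive that treatment, so a usable slide may stay visible, and we judge it by autofluorescence and DAPI staining. But her sample is liver, which has no cell walls. Cloudiness here points to material that clearing can still remove. She should keep clearing according to the manufacturer's instructions, confirm that the sections are transparent, and plan on Friday.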